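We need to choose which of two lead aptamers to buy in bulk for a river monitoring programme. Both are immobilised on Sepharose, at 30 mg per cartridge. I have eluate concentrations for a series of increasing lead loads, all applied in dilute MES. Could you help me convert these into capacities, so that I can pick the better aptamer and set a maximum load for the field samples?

First repeat the loading series in 5 mM MgCl₂ at pH 6.0, with a 5 mL wash of the same solution. Dilute MES allows lead to bind the backbone and support, so your present curves could rank the sorbents by nonspecific sites and overstate their selective capacity.

Condition with 5 mL, load 1 mL of pH-checked sample and wash, keeping these stages at 4 °C. For elution, let three successive 250 µL aliquots of 1 mM EDTA, pH 6.0, each stand for seven minutes at room temperature.

Begin with 30 ng each of lead, cadmium and cobalt, include a poly-T sorbent, and analyse all fractions. Percentage recovery is 100 × concentration × fraction volume / mass loaded. Proceed once the aptamers give around 80% for lead, poly-T gives around 10%, and the other metals largely wash out.

Now raise the lead load until recovery drops. Expect a usable limit of roughly 250–600 ng. Favour the aptamer whose plateau extends further, and stay below its limit. Confirm selectivity in spiked river water before ordering.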